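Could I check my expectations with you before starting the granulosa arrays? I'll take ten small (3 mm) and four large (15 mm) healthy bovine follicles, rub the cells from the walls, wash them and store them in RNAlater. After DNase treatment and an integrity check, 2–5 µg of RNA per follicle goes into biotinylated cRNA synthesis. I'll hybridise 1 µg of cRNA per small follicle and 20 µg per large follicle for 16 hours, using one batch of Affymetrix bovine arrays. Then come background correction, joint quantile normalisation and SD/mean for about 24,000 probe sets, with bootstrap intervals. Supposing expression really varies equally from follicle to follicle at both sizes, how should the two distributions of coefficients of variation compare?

At first sight, equal biological variability should give two roughly overlapping distributions, since dividing SD by the mean removes differences in scale. Four follicles will give more scattered estimates than ten, and slightly lower ones on average, but that is a modest effect.

That reasoning needs similar measurement noise in both groups, though, and you're hybridising 1 µg against 20 µg. Specific signal will fall steeply with twentyfold less target, while optical background and scanner noise will not fall with it. As a rough illustration, a probe giving 400 units with 10 units of noise has 2.5% error, whereas at 20 units it has 50%. Abundant transcripts may cope, but many moderate and weak ones will sit near background on the small-follicle arrays.

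Could the processing rescue this? Background correction removes the average background and leaves its fluctuations. Quantile normalisation stretches the dim arrays to match the others, noise included. Bootstrapping would just put intervals around the biased result. And because loading coincides exactly with follicle size, you couldn't separate the two afterwards.

So I don't expect the distributions to match. The small follicles should show higher coefficients of variation, especially for weakly to moderately expressed genes, even with identical biological variability. Hybridise the same mass for every follicle. Your RNA inputs should normally yield enough cRNA for about 10–15 µg each, and if they don't, put both groups through the same further amplification.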